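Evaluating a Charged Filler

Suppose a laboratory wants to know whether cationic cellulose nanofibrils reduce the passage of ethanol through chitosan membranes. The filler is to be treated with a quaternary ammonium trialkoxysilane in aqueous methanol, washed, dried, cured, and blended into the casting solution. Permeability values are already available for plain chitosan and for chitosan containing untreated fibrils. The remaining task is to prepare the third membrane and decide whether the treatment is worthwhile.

Standard practice is to silanize at pH 4, but washing can then strip the uncured silane, so the comparison merely tests ordinary cellulose twice. Instead, hydrolyze the reagent at pH 8 for two hours and treat the fibrils at that pH for one day, unheated. The charge then withstands washing, probably because condensation has already occurred. As support for this is narrow, verify before casting that ethanol-washed filler has a positive zeta potential. Examine it microscopically as well, since these conditions also create aggregates that may themselves affect the membrane.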